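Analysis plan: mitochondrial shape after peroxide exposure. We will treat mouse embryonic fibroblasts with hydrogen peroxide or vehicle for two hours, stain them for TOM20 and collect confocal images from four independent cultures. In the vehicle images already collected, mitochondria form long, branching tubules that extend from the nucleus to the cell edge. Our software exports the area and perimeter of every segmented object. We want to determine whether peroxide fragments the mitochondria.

The primary outcome will be form factor, calculated for each object as perimeter²/(4π × area). A decrease relative to vehicle will be read as fragmentation.

That reading depends on the starting shape. When control mitochondria are nearly round, they score close to the minimum of 1, and buds or constrictions formed during fission can push the score upward. The direction of change must then come from an independent size measurement, ideally electron microscopy. Our vehicle cells contain long, branching tubules, which score well above 1. Cutting them into short pieces lowers the score, so the conventional interpretation applies and electron microscopy is unnecessary for this question.

We will apply identical acquisition and segmentation settings to both groups and check a selection of masks against the raw images with treatment labels hidden. Scores will be averaged within each cell and then within each culture. We will report the mean paired difference across the four cultures with its confidence interval. Conclusions will concern morphology, because fission and fusion rates require live imaging.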